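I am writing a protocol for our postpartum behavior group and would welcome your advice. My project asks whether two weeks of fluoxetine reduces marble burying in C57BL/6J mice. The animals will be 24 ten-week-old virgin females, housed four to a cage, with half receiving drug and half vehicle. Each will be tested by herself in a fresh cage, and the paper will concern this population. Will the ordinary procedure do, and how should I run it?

Yes, the ordinary procedure suits these animals. The trouble your group needs to watch for arises when a lactating C57BL/6J dam is tested with her pups. She buries only about one marble in 20, in either a home or a novel cage, and the litter has to be removed before a decrease can be measured. Your mice are virgins tested alone, so there is no litter to suppress burying and no need for a separation period or a pilot with and without pups.

1. Randomize the mice to fluoxetine or vehicle, with both treatments represented in each home cage if you dose individually. Match route, volume and handling.
2. Fix the interval between the last dose and the test, and interleave the groups across the session.
3. Let the mice settle in the testing room for at least 30 minutes.
4. Fill each test cage with 5 cm of fresh, level bedding and lay out 20 clean marbles in an even grid.
5. Put in one mouse and leave her undisturbed for 20 minutes. Record locomotion too, since a sedated mouse also buries less.
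6. Lift her out without disturbing the bedding. Have a scorer who does not know her treatment count marbles at least two-thirds covered.
7. Compare the groups, allowing for home cage, and report the difference with a confidence interval.

Keeping the paper to virgin females is also right. Repeated low-dose citalopram reduces burying in dams separated from their pups while having no detectable effect in females that have never had a litter, so a negative result from your mice would not rule out a dose for your colleagues' mothers.

For your own question, go ahead with the standard test on all 24 females as planned.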